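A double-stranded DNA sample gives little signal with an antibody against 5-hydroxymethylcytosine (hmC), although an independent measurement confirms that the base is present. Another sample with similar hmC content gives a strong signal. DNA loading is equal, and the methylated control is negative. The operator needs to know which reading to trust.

The usual response is to add antibody, but this may fail because equal hmC content does not guarantee equal recognition. A reagent can bind hmC opposite methylcytosine (mC) or hmC while scarcely binding it opposite C, even when concentrated. A negative methylated control says nothing about this dependence. Its generality is uncertain, so test your own lot and sequence before trusting either reading.

1. Prepare matched single-CpG probes carrying C/C, mC/mC, hmC/C, hmC/mC and hmC/hmC, with the unlabelled strand in excess. Include an hmC single strand to confirm antibody activity.
2. Mix about 0.75 nM probe with a few micromolar nonspecific duplex and an antibody series, starting at 1:100 and 1:200 for a polyclonal.
3. Leave overnight at 4°C, separate on a cold native gel, and calculate fraction bound as shifted/(shifted + free).
4. Compare hmC/C directly with hmC/mC. A gap without appreciable mC/mC binding implicates the opposite strand.

To survey hmC regardless of pairing, fully denature both samples and immunoprecipitate alongside IgG. This sacrifices information about the pairs.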